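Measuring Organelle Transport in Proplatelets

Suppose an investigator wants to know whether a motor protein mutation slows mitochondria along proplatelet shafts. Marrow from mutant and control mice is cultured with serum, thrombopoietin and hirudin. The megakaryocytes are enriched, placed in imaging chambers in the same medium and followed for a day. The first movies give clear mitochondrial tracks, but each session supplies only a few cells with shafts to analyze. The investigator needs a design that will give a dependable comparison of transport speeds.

The comparison depends first on obtaining enough proplatelet-bearing cells from each mouse, since additional tracks from one cell cannot replace additional cells. The most useful change is to leave serum out of the imaging chamber. Extension is largely confined to G1, and serum withdrawal apparently arrests mature megakaryocytes there. Reusing the growth recipe forfeits this advantage.

Begin with three to four days of maturation in DMEM containing 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. Serum belongs in this stage because the cells must keep cycling to build ploidy. Next, separate them on an albumin gradient, wash them carefully without serum, and immediately suspend them in prewarmed, serum-free DMEM. Although marrow cells usually depend on hirudin when serum is present, starvation raises proplatelet formation without it. Whether thrombopoietin still helps is unclear, so give every chamber the same concentration.

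Survey the chambers hourly for 24 hours, and express the yield as the number of megakaryocytes with proplatelets divided by all megakaryocytes, multiplied by 100. Use these surveys to choose cells for rapid imaging. Afterward, confirm that the tracked structures were beaded, tubulin-rich extensions.

The benefit rests on one group's work and has not been seen consistently by others. Establish it in a pilot, running both media on each of at least three independent preparations. Examine survival and absolute numbers alongside the percentage, because the death of round cells supplies no extra shafts. Stronger cyclin D1 staining after three hours and more frequent clustering of pericentrin-positive centrosomes after four suggest that withdrawal is working. Loss of Ki67 is not required.

Finally, calculate speeds as distance traveled over elapsed time, summarize them by cell and then by mouse, and compare genotypes within each medium. Retain some chambers with serum throughout. Starvation yields more tips of smaller size, so transport should not be assumed to be identical under the two conditions.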